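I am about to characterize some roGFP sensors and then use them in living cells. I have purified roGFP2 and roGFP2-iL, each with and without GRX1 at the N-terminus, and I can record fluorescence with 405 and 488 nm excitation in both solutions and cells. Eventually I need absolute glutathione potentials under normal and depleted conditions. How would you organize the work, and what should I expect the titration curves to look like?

Give each of the four proteins its own midpoint, and expect the fusions to titrate about 5–13 mV more negative than their parents. Predicting identical curves because glutaredoxin is a catalyst overlooks the fact that an extra domain can change how stable the roGFP disulfide is.

Begin by preparing degassed redox buffers at pH 7.0 and 25 °C. For the roGFP2 pair, mix reduced and oxidized DTT (standard potential −323 mV). For the iL pair, mix dihydrolipoate and lipoate (−290 mV). Each buffer's potential is its standard potential plus 12.85 ln([oxidized]/[reduced]). Incubate parent and fusion alongside each other for 2–3 hours, with replicates.

Next, subtract background and form the 405/488 ratio, R. Fully reduce with DTT for Rred and fully oxidize with H₂O₂ for Rox. With k as the oxidized-to-reduced intensity ratio at 488 nm, the degree of oxidation is:

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]

Then fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] to each protein independently. Anticipate about −278 mV for roGFP2 and −290 mV for its fusion, and about −238 mV for roGFP2-iL and −243 mV for its fusion. These can serve as fallback values. The evidence is modest, the iL gap is comparable to its uncertainty, and no mechanism is established, so let your replicates decide. Keep any gap that repeats.

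For cells, choose a midpoint within about 30 mV of the expected potential, which generally means GRX1-roGFP2 for normal cytosol and GRX1-roGFP2-iL for severe depletion. Remeasure both endpoints and k in the cells, apply the fusion's midpoint, and subtract 59.16 × (pH − 7) mV. Substituting the textbook −280 mV for GRX1-roGFP2 would leave every absolute value about 10 mV too oxidizing.

When oxidation approaches 10% or 90%, cross-check with a sensor of overlapping range, again using its own midpoint. Publish the midpoints and pH alongside your potentials.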